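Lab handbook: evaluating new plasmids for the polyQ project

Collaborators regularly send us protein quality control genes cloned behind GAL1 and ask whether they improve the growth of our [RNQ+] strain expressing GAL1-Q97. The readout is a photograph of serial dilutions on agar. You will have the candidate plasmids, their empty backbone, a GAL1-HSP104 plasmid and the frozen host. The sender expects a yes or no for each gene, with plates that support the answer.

1. Transform everything afresh from one stock, because long-propagated strains can lose Rnq1 seeds and become resistant.
2. Grow independent transformants in selective lactate at 30°C, so that all start uninduced.
3. Move half of each culture into selective 2% galactose overnight. This step matters most. Q97 aggregates within hours, and cells plated straight from lactate may give only sparse colonies even with Hsp104. Preinduction probably allows seed loss and outgrowth of protected cells.
4. Match densities and spot tenfold dilutions of both halves on selective galactose and glucose. Accept unequal glucose spots after preinduction, since some cells will have died.
5. Base your answer mainly on the preinduced half. Reproducible, uniform growth beyond the backbone control indicates rescue, because inactive plasmids still fail.
6. Count isolated colonies from the lactate half. Those recurring only with a candidate support a yes.
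7. Retransform positives and check Q97 expression, since preinduction can enrich unrelated escapers.

The timing rests on little evidence, so pilot it until Hsp104 grows evenly and the backbone stays inhibited. Avoid days of passaging, which can raise soluble Rnq1 even in controls.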